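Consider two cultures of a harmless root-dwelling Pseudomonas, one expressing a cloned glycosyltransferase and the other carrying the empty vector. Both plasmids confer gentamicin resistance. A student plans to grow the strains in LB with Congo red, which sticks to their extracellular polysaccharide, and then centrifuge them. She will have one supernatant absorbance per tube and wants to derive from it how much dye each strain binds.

Leave gentamicin out of every dye-containing culture and control, using it only for the overnights. The reason follows from accounting for the dye.

Express all amounts as their equivalent absorbance at 490 nm. The total added, T, ends up free (F), bound (D), or precipitated (P), so T = F + D + P.

Centrifugation removes both D and P. The sample supernatant reads S = F + B, where B is the background from a culture grown without dye. Therefore S − B = T − D − P.

Cell-free dye medium reads C = T − P₀, where P₀ is whatever precipitates without cells. Subtraction gives C − (S − B) = D + (P − P₀).

Gentamicin can precipitate Congo red, making both precipitation terms positive. They need not cancel, because cells may influence the process. Even if they did, less soluble dye would be available to reveal a difference between strains. When nothing precipitates, both terms vanish, C equals T, and the result is:

Percent bound = 100 × D/T = 100 × [1 − (S − B)/C].

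The precipitation is known only qualitatively, in liquid LB. However, 40 µg/mL dye is about 60 µM and 50 µg/mL gentamicin is about 100 µM, so there is enough opposite charge for P to be large.

To obtain valid readings, proceed in this order.

1. Pellet the selective overnights and resuspend them in plain LB.
2. Seed both strains at OD600 0.05 into LB with 40 µg/mL dye and any inducer, and prepare the B and C tubes.
3. Incubate the set unshaken, disperse pellicles, and centrifuge for five minutes at 14,000 × g.
4. Read against LB, apply the formula, and divide by biomass if growth differs.

Two assumptions remain to be tested. Verify that P₀ is negligible by incubating and spinning sterile dye medium with and without each additive, looking for red pellets or lost absorbance. Verify that the plasmids persist by dividing endpoint colony counts on gentamicin by those on plain agar. Substantial or unequal loss calls for a shorter incubation or an integrated construct.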